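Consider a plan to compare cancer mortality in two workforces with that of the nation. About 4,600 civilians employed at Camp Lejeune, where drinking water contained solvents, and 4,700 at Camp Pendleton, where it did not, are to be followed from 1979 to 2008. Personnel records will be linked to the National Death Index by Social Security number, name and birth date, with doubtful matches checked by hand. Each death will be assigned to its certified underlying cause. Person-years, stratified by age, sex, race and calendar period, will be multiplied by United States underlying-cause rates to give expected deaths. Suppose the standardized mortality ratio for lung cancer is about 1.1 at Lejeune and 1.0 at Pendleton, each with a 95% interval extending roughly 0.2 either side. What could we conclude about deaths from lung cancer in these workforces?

Counting only underlying causes could miss people who died with lung cancer but of something else. However, lung cancer is usually fatal within a few years and is certified as the underlying cause on the great majority of certificates that mention it. The same rule governs both workforces and the national rates, so the few omissions should barely move the ratios.

The intervals, roughly 0.9 to 1.3 at Lejeune and 0.8 to 1.2 at Pendleton, both include 1, and the gap between the bases is well within chance. Neither workforce shows a clear excess of lung cancer deaths over the nation, although an excess of up to about 30% at Lejeune remains compatible with the data.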